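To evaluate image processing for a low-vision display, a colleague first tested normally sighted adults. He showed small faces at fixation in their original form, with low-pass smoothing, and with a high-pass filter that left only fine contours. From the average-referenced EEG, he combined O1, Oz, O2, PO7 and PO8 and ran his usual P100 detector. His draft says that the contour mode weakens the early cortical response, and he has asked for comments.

This conclusion could blame the display for cancellation introduced by the analysis. Small high-pass faces viewed centrally can produce a negative wave at Oz and both its neighbors, O1 and O2, while PO7 and PO8 remain positive. Combining them would reduce the contour mode's P100 alone.

Whether this happens varies with the laboratory, and the size of the bias is unknown. He should examine each mode's waveform at each channel, plus voltage maps at about 100 ms. Averaging the modes together could let the other two cover up the negative wave.

I recommend rescoring all modes at PO7 and PO8 individually, provided both show a positive peak in every mode. He should find each viewer's highest local maximum within a common 60 to 140 ms range, lengthened if any peak lies near or beyond its end. After flagging missing peaks and verifying that the rest precede the N170, he can test mode and hemisphere as repeated factors.

The contour response may prove larger or smaller, and earlier or later. Published findings conflict, so none of those outcomes is grounds for rejecting a clear peak.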